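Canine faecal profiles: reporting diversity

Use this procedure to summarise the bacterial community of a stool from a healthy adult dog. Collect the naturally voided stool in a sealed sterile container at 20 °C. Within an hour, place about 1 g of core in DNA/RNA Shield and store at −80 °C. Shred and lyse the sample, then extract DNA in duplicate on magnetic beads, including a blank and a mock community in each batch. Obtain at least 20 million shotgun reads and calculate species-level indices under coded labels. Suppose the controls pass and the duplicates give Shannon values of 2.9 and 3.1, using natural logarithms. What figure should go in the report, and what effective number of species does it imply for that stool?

Let's ask what our duplicates share. Both come from the same preserved core, so any bias from the stabiliser affects both and won't average away. The mock community checks extraction and sequencing, but its cells aren't embedded in stool, so it can't exclude that bias entirely.

Could another product give us a materially different answer? Shield rapidly stops growth and nuclease activity, and cells that it lyses still contribute their DNA provided we extract from the whole suspension. Mechanical disruption then deals with tougher cells. To shift Shannon diversity well beyond our duplicate spread, we'd need substantial changes among abundant species or the loss of many minor ones. With stabilisation within an hour, frozen storage and passing controls, that is unlikely. Small product differences matter mainly when we compare across protocols, and here we're describing one stool by one stated method.

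So we average 2.9 and 3.1 and report a species-level Shannon index of 3.0, using natural logarithms, with both duplicate values and the method alongside. Taking exp(3.0) gives about 20 effective species, with the duplicates corresponding to about 18 and 22. The stool is as diverse as a community of 20 equally abundant species, although the number actually detected will be higher.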